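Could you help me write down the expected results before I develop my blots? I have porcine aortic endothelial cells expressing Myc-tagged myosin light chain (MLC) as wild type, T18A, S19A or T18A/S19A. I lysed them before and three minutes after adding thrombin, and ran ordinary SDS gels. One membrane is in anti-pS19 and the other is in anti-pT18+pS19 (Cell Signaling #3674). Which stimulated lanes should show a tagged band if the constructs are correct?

On immunoblots, #3674 recognizes S19A carrying a single phosphate at T18, as well as di-phosphorylated MLC. Kinases such as Rho-kinase still modify T18 when S19 is missing, so predicting from the antibody's name gets that lane wrong.

With #3674, expect bands for **wild type and S19A**, and none for T18A or T18A/S19A. With anti-pS19, expect bands for wild type and T18A only.

To confirm what the S19A band contains, rerun your lysates and a vector control on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Soak the gels for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without it. Transfer, and probe parallel blots for total MLC and with both phospho-antibodies. Myc-tagged wild type marks the positions of zero, one and two phosphates, from the bottom up. The S19A signal should line up with the middle band.

This expectation rests on one antibody in your cell type, and it does not tell you how strong the S19A band will be relative to wild type.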